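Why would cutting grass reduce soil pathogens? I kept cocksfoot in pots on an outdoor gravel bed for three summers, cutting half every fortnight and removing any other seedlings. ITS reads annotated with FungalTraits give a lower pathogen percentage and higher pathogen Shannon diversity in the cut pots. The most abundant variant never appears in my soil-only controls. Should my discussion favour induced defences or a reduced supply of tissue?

The customary move is to explain the total through grass physiology, but the database label never promised that these fungi infect grass. Old outdoor pots readily grow moss, even when weeded, and one moss parasite could produce both patterns. Suppressing it would shrink the total and increase evenness. Your controls cannot exclude this, because removing grass also alters shade, moisture and neighbouring organisms.

For each variant, calculate (uncut mean share − cut mean share) / (the same difference for all pathogens). Check the top variants' identifications and hosts. Eocronartium, for example, is described as moss-specific, while Pyrenophora is plausible on grasses.

Most importantly, redo both percentage and Shannon models without the dominant variant, and without specialists on other hosts, showing effect sizes before and after. If the patterns depend on a moss fungus, describe its response and propose neither mechanism. If grass pathogens are responding, both merit testing.

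The moss explanation has little direct confirmation, so compare the variant with moss cover in your photographs and sequence moss and cocksfoot separately if material remains.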